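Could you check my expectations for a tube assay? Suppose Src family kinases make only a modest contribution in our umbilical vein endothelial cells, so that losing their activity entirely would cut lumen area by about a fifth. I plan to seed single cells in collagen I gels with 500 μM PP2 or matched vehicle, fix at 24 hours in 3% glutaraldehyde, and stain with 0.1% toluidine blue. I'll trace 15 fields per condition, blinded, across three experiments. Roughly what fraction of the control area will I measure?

If PP2 simply removed Src family activity, I would expect 0.8 of the control area. That relies on the drug being selective, a reputation it earned with purified kinases at nanomolar concentrations and cultured cells at roughly 1–10 μM. Here I have 500 μM, fifty times the upper end of that range.

My first thought is nonspecific chemistry from the scaffold. At ordinary doses I would not expect that to dominate, but the more concrete problem is that PP2 binds the ATP sites of other kinases. It already affects targets such as CK1δ, RIP2, p38 and TGF-β receptors around the usual cellular doses, and more will follow as exposure rises. Single endothelial cells must survive, remodel collagen and expand vacuoles within 24 hours, so they have many ways to fail. Even a further halving from all these effects would take me from 0.8 to 0.4.

Could the gel protect them? A few milligrams of collagen per millilitre is almost entirely water and should offer little barrier over a day. PP2 is poorly soluble, so much of it will probably precipitate, but that leaves the cells in a saturated solution with crystals replenishing it. I cannot count on that to restore selectivity. The solvent could matter too, since a 10 mM stock means 5% DMSO, which would damage the controls as well. Toluidine blue after fixation will not tell me which cells were healthy.

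I would expect far less than 0.8, as a rough estimate 0–0.2 of control, with mostly rounded or dying cells and few lumens. That would mainly reflect off-target inhibition and toxicity. To see the one-fifth contribution, I would titrate about 1–10 μM PP2 with DMSO near 0.1%, check viability and Src substrate phosphorylation, and compare with PP3 and an unrelated Src inhibitor or knockdown.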